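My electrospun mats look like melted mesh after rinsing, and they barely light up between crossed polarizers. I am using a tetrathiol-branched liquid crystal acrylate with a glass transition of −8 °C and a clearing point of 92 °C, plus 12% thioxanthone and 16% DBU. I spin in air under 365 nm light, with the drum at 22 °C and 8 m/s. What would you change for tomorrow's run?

Aim an infrared lamp at the drum and bring its surface to roughly 50 °C, comfortably under your clearing point. Both symptoms suggest that the strands are gelling too slowly. Their melted appearance invites cooling, but that could delay the very reaction that sets them. With gentle heat, curing can apparently outrun the added flow.

This is not a proven optimum, so also repeat your 22 °C run with everything else matched. Rinse both in dichloromethane, and keep the heat if electron micrographs show cleaner strands and polarized images show better alignment.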